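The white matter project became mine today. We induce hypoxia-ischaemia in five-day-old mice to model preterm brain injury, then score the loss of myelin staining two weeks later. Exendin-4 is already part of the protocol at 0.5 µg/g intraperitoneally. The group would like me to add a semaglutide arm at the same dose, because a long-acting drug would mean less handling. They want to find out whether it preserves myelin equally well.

Copying the dose is the part that worries me. In slightly older injured mice, that much semaglutide can lower glucose within half an hour, hold it down for at least a day and cause deaths, although exendin-4 is tolerated. Hypoglycaemia adds to brain damage, and sections cut two weeks later wouldn't tell me that it had cancelled a benefit. The evidence comes from one strain and the causal link is unproven, so I need to check in our pups.

1. Above all, I'll measure blood glucose before injection and after 30 minutes, 2 hours and 24 hours, for both drugs and vehicle. These must be injured pups, since healthy littermates could falsely reassure me.

2. I'll log deaths by arm. If we give those animals the worst score, I'll show survivors separately too.

3. If glucose drops, I'll give 2 mg/g by mouth and remeasure to see whether more is needed.

4. Each drug gets its own titration. For semaglutide, I'll start with single injections spanning about 0.1–0.5 µg/g, looking for preserved myelin with normal glucose and no extra deaths.

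5. Before blaming brain entry, I'll measure brain cAMP at 30 minutes. It is only an indirect marker, but both drugs can raise it in uninjured pups. Subcutaneous dosing won't solve the problem, because semaglutide acts more slowly that way and can still cause hypoglycaemia.

6. I'll run vehicle, 0.5 µg/g and my lower dose, each with and without glucose. Changing dose and support together would leave me unable to say which mattered. If the full dose beats vehicle only when both are supplemented, that points to masking.

7. I'll take temperatures once pups are back with the dam, because cooling could make either drug look too good.

If glucose holds steady and semaglutide still does nothing, I'll turn to exposure, treatment timing and sample size.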